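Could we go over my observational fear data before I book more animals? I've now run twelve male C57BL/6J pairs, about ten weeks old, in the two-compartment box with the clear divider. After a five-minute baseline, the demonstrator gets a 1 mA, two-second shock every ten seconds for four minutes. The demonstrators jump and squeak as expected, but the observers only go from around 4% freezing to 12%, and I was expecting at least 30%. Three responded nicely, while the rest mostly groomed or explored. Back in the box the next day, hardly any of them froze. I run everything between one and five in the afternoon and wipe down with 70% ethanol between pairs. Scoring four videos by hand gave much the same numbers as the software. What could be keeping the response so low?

My best bet is weak social cues or distracted observers, since your shocks and scoring look sound. I would check these in order:

1. A solid divider blocks odor and muffles squeaks. Use a perforated one, with grid flooring on both sides.
2. Unfamiliar or isolated males can respond weakly. Co-house compatible pairs for several weeks, and check whether your three responders knew their demonstrators.
3. Arousal competes with freezing. Handle for three days, dim the lights, let the ethanol dry and keep waiting mice out of earshot.

Pilot six pairs with these changes before booking a full cohort. If freezing stays low, give observers one mild shock in another context a day earlier. This usually strengthens responses, but tests experience-dependent fear and needs primed controls watching unshocked demonstrators.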